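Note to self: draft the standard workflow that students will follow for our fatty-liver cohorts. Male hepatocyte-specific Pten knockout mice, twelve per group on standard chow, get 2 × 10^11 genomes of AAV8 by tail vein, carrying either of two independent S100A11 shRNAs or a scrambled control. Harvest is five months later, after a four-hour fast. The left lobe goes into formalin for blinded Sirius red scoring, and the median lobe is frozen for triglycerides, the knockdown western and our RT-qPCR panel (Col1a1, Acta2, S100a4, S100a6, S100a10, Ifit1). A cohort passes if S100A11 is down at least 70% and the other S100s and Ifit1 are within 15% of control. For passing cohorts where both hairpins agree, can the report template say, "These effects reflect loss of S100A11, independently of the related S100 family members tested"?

The sentence claims both that S100A11 loss causes the effects and that its relatives play no part. The main threat to the first claim is off-target silencing, but two independent hairpins are unlikely to share an off-target that gives the same phenotype. Vector burden and general shRNA toxicity are addressed by the dose-matched scrambled control, and stable Ifit1 argues against a sustained interferon response. AAV episomes could be diluted over five months in a proliferating Pten-deficient liver, but the western at harvest would reject cohorts that had lost knockdown. Using different lobes adds little bias because every group is sampled alike. Attribution to S100A11 is well supported.

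The second claim rests on three transcripts staying within 15% of control. That is reasonable evidence against substantial cross-silencing or transcriptional compensation in whole liver at harvest. However, S100A11 is measured as protein, whereas its relatives are measured only as RNA. The difference matters particularly for S100A10, whose abundance depends strongly on stabilization by annexin A2, so its protein could change while its message stays flat. S100a4 and S100a6 are also expressed substantially by nonparenchymal cells, which could mask a change in hepatocytes. Neither is shown to occur here, but a cohort could pass despite either.

Adding westerns would narrow that gap without establishing independence. A relative can remain at exactly the same abundance and still be required for the phenotype, through its localization, secretion or binding partners. Both hairpins would agree in that case too, because the dependence would lie downstream of their intended target. Demonstrating independence would require showing that the knockdown effect persists when the relative is removed, which is a separate experiment and unnecessary for a routine cohort report.

The workflow can stand, but it clearly does not test independence, so the template should instead say, "These effects were reproduced by two independent shRNAs, supporting their attribution to S100A11 knockdown. Whole-liver S100a4, S100a6, S100a10 and Ifit1 mRNA levels were within 15% of scrambled controls at harvest."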